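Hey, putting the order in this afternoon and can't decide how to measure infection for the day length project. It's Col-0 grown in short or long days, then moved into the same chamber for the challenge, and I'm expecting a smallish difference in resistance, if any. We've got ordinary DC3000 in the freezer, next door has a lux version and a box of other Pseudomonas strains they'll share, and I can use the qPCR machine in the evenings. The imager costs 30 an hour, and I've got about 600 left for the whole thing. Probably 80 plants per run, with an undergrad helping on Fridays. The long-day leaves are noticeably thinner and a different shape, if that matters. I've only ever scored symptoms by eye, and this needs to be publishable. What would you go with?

I'd use your ordinary DC3000 and count colonies, which is cheap, sensitive and what reviewers expect. Also ask next door for a coronatine-deficient (cor−) DC3000 mutant. The wild type can hide resistance differences even after infiltration, probably because coronatine dampens salicylic acid defenses. This varies between labs and may not apply to day length, so check with both strains before concluding that resistance is equal.

1. Syringe-infiltrate three mature leaves per plant at OD600 0.0002 (about 10^5 CFU/mL) in 10 mM MgCl2. Infect both groups at the same time of day, before the long-day plants bolt.
2. Of your 40 plants per group, give each strain 20, using 4 for day zero and 8 each for days two and three. Day zero matters because thinner leaves may take up less inoculum.
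3. Pool three discs per plant, weigh, grind and spot tenfold dilutions on King's B with 50 µg/mL rifampicin. Count after about two days at 28°C.
4. Report log CFU/cm², and check that the conclusion holds per fresh weight and as growth from day zero.
5. Do three independent runs, randomizing positions and treating plant as the replicate and run as a block. Test the day length × strain interaction, since a gap with only cor− suggests resistance that the wild type overcomes.

Infiltrating on Tuesdays puts the day-three harvest on your undergrad's Friday. Order medium, rifampicin, plates, needleless syringes, grinding beads and a biopsy punch, which should fit your budget.

Lux is better for large screens, but leaf thickness could bias the signal and the imager would eat your money. qPCR is useful if you must freeze samples, though it also detects dead bacteria. If you suspect stomatal defenses differ, add a spray inoculation, since infiltration bypasses them.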